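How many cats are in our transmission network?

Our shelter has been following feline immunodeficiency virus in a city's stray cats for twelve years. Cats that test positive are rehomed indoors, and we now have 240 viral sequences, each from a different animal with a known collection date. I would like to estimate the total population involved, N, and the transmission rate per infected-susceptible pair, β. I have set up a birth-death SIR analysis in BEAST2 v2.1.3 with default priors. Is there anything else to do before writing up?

**Best answer**

Cross-check N and β using approximate Bayesian computation (ABC) with a tree-shape kernel. Your setup can make N about five times too large and β about ten times too small, even when independent chains converge. ABC tends to recover both much better. Keep BEAST2 for removal and sampling rates, where it is more accurate.

1. Build a bifurcating maximum-likelihood tree, then root and time-scale it using collection dates.
2. For each parameter proposal, simulate about ten birth-death SIR trees and randomly prune each to 240 tips.
3. Ladderize every tree, including yours, and divide its branch lengths by their mean.
4. Compute similarity K by summing Δ = λ·exp(−d²/σ)·(1 + Δleft)(1 + Δright) over all pairs of internal nodes, one from each tree. Here d² sums the squared differences between corresponding child branch lengths, and Δleft and Δright score the corresponding children. Set Δ to zero for tips or mismatched child configurations. Begin with λ = 0.35 and σ = 2.
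5. Normalize each score as K(A,B)/√[K(A,A)K(B,B)]. Average these to get k, so one lucky tree cannot trap the chain.
6. Accept moves with probability min(1, exp[2(k_new − k_old)/τ]). Include prior and proposal ratios unless priors are uniform and proposals symmetric.
7. Run about 10,000 steps, with τ = 0.01 + 0.01·exp(−0.0025t) at step t. Lower τ if scores barely vary across parameter values.

Then plot N against β. Early growth depends on βN, so the errors partly cancel. Similar products, with higher N and lower β from BEAST2, fit this bias.

The evidence is limited and results differ between labs, so test both pipelines on simulated alignments resembling yours instead of applying fixed correction factors. Also consider whether the assumptions suit your cats: homogeneous mixing, constant sampling, no transmission after sampling, and branching times that match transmission times.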